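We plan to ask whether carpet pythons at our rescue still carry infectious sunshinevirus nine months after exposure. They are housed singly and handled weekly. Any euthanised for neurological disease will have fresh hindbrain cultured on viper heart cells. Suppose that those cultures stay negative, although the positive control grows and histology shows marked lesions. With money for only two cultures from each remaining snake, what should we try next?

Many would suspect the cells or medium, but a growing positive control argues against a general culture failure. Look instead at how the specimen was picked, which was by its pathology. A lesion accumulates over the whole course of a disease, and needn't contain anything viable on the day you sample it. The host's defences may even have caused some of it.

Whatever the explanation, damaged brain with a negative culture is the expected picture in pythons carrying sunshinevirus for months. Those same animals can still be shedding. More hindbrain cultures could therefore persuade you that infectious snakes had cleared the virus. Recovery is better from oral-cloacal swabs and from liver and kidney, although that ranking rests on few animals.

Add a combined oral-cloacal swab to each weekly handling, collecting into buffered saline and freezing an aliquot. Loads fluctuate, so run qPCR on the series and culture each snake's richest sample. Vortex it, clarify it and filter it at 0.45 µm, then use medium with antibacterial and antifungal agents. If the snake comes to necropsy, give its second culture to pooled liver and kidney, homogenised and clarified. Should both fail, put any further money into another high-load swab.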